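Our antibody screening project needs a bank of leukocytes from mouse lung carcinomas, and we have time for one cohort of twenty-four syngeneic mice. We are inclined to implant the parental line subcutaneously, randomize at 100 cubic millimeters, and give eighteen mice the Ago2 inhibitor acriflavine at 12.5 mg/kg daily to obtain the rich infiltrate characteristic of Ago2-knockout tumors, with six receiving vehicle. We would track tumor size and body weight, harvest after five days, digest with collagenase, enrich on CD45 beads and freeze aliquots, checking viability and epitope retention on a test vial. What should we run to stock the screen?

What we need is plenty of leukocytes that stain cleanly, so does acriflavine help us get them? The rich infiltrate belongs to tumors whose cancer cells lacked Ago2 from the outset. Five days of partial inhibition in an established parental tumor may do something quite different, particularly with a compound that also inhibits HIF-1, intercalates into nucleic acids and reaches the host's immune cells. Results on whether the drug and the knockout affect infiltration differently are mixed across labs. Infiltration might rise, but we would be staking three quarters of our only cohort on it, and the vehicle group would tell us only at harvest.

Then there is the fact that acriflavine is a fluorescent dye. Leukocytes exposed daily could carry green fluorescence through freezing and into the screen, raising background or resembling binding in a fluorescence readout. We can't be sure how much would persist, but finding it in the test vial would come too late to rescue the bank.

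Would untreated tumors give us enough? Probably, since syngeneic lung carcinomas generally contain many leukocytes, although these tend to be mostly myeloid and T cells may be sparse. Nothing in our stated aim requires the knockout's particular mixture. Total yield also depends on mass, and five days from 100 cubic millimeters leaves fairly small tumors, possibly smaller under treatment. Longer growth is a more dependable source of cells, until necrosis sets in.

The processing worries us less. Collagenase can damage some epitopes and freezing will cost us granulocytes, but our test vial already checks what survives, and CD45 enrichment should remove most tumor cells.

So we will drop acriflavine and grow the parental line untreated in all twenty-four mice. We will harvest at about 600 to 800 cubic millimeters, sooner if ulceration or our welfare limits require it, then digest, enrich, freeze and check the test vial as planned.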